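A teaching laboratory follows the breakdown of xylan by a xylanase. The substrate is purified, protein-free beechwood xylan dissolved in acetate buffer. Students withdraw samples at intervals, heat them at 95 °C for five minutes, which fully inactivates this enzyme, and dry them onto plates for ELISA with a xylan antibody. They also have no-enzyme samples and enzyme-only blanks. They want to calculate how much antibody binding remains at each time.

Begin with what produces the absorbance. A chain contributes only if it stays dissolved, sticks to the well and carries the epitope. A falling signal can therefore be assigned to digestion provided that handling has not removed chains from solution.

That condition can fail in liquid from un-pretreated plant biomass. Heating can deplete its arabinogalactan and rhamnogalacturonan-I signals, probably because these glycans are linked to proteins that precipitate. Such liquid should be chilled, clarified and frozen. Here the substrate is purified xylan with no attached protein, so that route of loss is absent. The ordinary heat stop is appropriate, and it prevents further cleavage while the plates dry.

Coat all samples at one dilution within the assay's linear range. Let A(t) be the absorbance at time t, C the no-enzyme reading, and B the blank. Subtracting background and dividing by the undigested signal gives:

Fraction of binding remaining = (A(t) − B) / (C − B).

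This fraction falls as epitopes are cut and fragments become too short to stick. Confirm hydrolysis with a reducing-sugar assay.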